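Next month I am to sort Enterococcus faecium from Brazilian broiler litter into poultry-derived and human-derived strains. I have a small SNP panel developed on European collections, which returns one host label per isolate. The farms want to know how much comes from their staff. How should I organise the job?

My panel may be marking European branches rather than hosts. That happens with Staphylococcus aureus CC398 in China, where a mostly animal clade types as "human" because it lies outside the classic livestock lineage. For my enterococci, this is a risk to check. I will first run the panel on local genomes of known poultry origin, reading "human" only as "outside the marked poultry branch". Then I will build a recombination-masked tree with panel references and regional bird and human genomes. Human calls within a mostly poultry clade will not be counted as coming from staff.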